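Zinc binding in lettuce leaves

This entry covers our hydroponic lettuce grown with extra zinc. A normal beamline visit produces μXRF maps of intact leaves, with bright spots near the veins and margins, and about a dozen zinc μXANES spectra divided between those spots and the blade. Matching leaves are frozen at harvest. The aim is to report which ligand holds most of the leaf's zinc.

1. Measure bulk XANES on the matching leaves without thawing them, since released vacuolar acids can rebind zinc.
2. Compare hotspots with bulk, using shared standards and calibration. Name the dominant ligand from the bulk fit, because it includes dilute tissue.
3. Check blade points against the map's intensity histogram, allowing for thickness. Those giving clean spectra may be moderately zinc-rich, so they can resemble hotspots even when most leaf zinc is bound differently.
4. If bulk data are missing, report only locations and loadings, because whole-leaf speciation remains undetermined.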